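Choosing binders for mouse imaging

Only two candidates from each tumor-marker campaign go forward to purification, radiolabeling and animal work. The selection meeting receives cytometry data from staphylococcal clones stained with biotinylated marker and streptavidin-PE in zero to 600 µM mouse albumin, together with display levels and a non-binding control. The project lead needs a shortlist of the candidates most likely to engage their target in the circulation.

1. Before ranking, require an unrelated binder of the same marker across the full albumin series. If it is missing, rerun the candidates with one. Albumin can inflate binders' signals while the non-binding control stays unchanged, so apparent full retention could send a partly blocked candidate into animals.

2. Confirm that neither this reference nor the display tag binds albumin, and that negatives stay flat. Otherwise the comparison is unreliable.

3. For each clone, divide background-subtracted fluorescence by display level, then by the corresponding albumin-free value. Divide that retention by the reference's retention to allow for shared inflation.

4. Favor good binders scoring near one. Investigate those whose scores sink as albumin increases, since they may face competition in blood. Give no affinity credit for brightening, which the assay alone can cause.

5. Check the shortlist against a second reference, at similar target occupancy if possible, and disregard small score differences. The score is unvalidated and assumes that all binders are inflated proportionally. Evidence for the inflation is also scant, so measure it in every campaign.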